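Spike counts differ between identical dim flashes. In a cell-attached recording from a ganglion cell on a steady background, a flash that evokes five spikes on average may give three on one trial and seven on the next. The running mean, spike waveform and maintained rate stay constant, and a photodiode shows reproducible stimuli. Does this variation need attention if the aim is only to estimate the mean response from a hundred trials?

No, this is ordinary trial-to-trial variability, and you can go ahead and average. Photon absorption is random even when the flash is perfectly reproducible, and the retina adds noise of its own. Your steady running mean, waveform, maintained rate and photodiode signal cover the usual reasons for concern.

For scale, Poisson counts with a mean of five have a standard deviation of about 2.2, so three and seven are both unremarkable. A hundred independent trials would give a standard error of 0.22 spikes and a 95% confidence interval of roughly 4.6 to 5.4. Many ganglion cells are more regular than that, so use your measured standard deviation divided by ten. Halving the error would take about four hundred trials.

A few habits keep the estimate unbiased:

- Use one counting window, long enough to cover the whole response, for every trial.
- Keep the trials with no spikes or unusually many, since both belong to the distribution.
- Subtract the mean count in an equal prestimulus window if you want evoked spikes, retaining any negative differences.

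Report the mean, standard error and number of trials. If you later compare conditions across cells, each cell contributes one mean per condition.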